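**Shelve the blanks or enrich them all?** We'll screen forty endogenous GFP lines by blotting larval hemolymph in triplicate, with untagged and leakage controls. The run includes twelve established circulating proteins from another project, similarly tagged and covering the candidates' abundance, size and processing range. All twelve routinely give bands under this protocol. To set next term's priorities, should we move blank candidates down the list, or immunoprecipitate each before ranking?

**Best answer:** Acting on an absence is only as safe as the method is sensitive. When a test frequently overlooks true cases, its negatives are full of them, and hemolymph GFP blots sometimes fail on half or more of real circulating proteins. Demoting blanks would then bury many good candidates.

Your twelve other lines answer that concern. They resemble the candidates, go through the same procedure, and all appear. Those are the conditions under which an empty lane becomes informative. It still isn't proof of absence, but setting priorities doesn't require proof.

Go with your first option. Put reproducible positives at the top, list the others as not detected, and skip the blanket immunoprecipitations.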